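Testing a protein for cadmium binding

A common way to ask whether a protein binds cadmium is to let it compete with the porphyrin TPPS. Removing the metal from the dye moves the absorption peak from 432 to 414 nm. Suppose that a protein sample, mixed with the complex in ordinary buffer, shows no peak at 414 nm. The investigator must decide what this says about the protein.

Binding remains possible. Protein samples can displace the reagent's absorption maximum, so liberated dye may go unseen, although evidence for this effect is limited. Begin by including 0.1% SDS, which can counter the shift better than weaker solutions. Compare cadmium-free dye with and without protein, both in buffer and in SDS, to see whether protein alters the peak and detergent restores it. In SDS, also require a 432 nm Cd–TPPS blank and a positive response from a known binder. Detergent may unfold a metal site, so settle important results, and any failed check, by ultrafiltration with ICP-MS, omitting dye and detergent.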